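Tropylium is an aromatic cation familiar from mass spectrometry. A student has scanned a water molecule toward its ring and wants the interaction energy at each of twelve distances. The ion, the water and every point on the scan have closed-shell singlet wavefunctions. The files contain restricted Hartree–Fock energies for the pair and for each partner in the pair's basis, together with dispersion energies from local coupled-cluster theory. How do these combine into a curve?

Hartree–Fock captures electrostatics, exchange and induction but misses dispersion, so HFLD adds it:

ΔE_int = E_HF(pair) − ΣE_HF(partners) + E_disp.

Only the last term demands a restricted determinant. In a radical, unpaired electrons give the two spins different exchange potentials, restricted and unrestricted energies separate, and the unrestricted ones become the default for the Hartree–Fock terms, barring strong spin contamination.

Tropylium and water have no unpaired electrons. Both spins feel the same potential, so the unrestricted equations reduce to the restricted ones. Insert the existing restricted energies at all twelve distances.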